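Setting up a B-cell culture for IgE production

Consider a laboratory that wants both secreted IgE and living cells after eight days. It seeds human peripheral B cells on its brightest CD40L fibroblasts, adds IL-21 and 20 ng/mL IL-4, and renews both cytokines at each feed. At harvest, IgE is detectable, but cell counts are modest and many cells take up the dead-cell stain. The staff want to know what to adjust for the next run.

Concluding that these cells need more stimulation would probably send the laboratory in the wrong direction. Alongside IL-21, IL-4 can cost viability and yield at doses as small as 1 ng/mL, and strong CD40L expression deepens the penalty. When cells are the only product, leave IL-4 out and use about 10 ng/mL IL-21.

When IgE is required, change to a low-expressing feeder and plate it generously, at roughly 4,000 fibroblasts per 1,000 B cells in a 96-well plate. Expression per cell and feeder number are separate variables, so do not assume that thinning a bright line achieves the same thing. Titrate IL-4 upward from 0.1 ng/mL, include a zero control, and keep the lowest dose that gives enough IgE. Supply it once, at seeding, and renew only IL-21 thereafter.

Harvest day also matters. The advantage of weaker feeders is clearest in the first week or so, and by days 11–14 strong feeders may equal or surpass their IgE output.

This guidance has a narrow basis and may not hold with B-cell receptor stimulation. Check it by counting live cells from several donors on each of your lines, with and without IL-4.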